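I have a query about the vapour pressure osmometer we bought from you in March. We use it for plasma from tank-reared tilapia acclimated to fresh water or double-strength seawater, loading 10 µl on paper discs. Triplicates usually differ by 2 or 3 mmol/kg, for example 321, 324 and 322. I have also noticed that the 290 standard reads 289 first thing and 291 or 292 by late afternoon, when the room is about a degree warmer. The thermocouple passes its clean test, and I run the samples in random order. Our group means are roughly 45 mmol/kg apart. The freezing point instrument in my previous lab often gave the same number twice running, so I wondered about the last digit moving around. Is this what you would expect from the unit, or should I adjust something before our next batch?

Yes, that is normal performance for a vapour pressure osmometer, and nothing needs adjusting. Your example triplicate has a standard deviation of about 1.5 mmol/kg, or 0.5%, which is good repeatability for 10 µl on paper discs. Freezing point instruments often repeat a little more tightly, so the difference from your previous lab is unsurprising.

The movement in the standard is also ordinary, because the measurement depends on a tiny temperature difference and responds slightly as the room warms. A shift of 2 or 3 mmol/kg is small beside your 45 mmol/kg group difference, and running samples in random order keeps it from systematically favouring either group.

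For the next batch, the usual routine is enough:

1. Let the instrument reach a stable temperature, then run your clean test and check the calibration as usual.
2. Keep the same loading technique and random order, and use the mean of each triplicate as the value for that fish.
3. Continue checking the 290 standard during the day. I'd recalibrate only if repeat readings settled more than about 3 mmol/kg from 290.

Your existing triplicates and standard readings will give you a precision figure for the methods section, and you can run the next batch with confidence.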